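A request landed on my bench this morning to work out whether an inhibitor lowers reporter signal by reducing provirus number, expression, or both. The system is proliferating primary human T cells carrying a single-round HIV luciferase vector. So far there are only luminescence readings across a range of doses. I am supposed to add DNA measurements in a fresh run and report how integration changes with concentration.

What would a DNA count after a week or more tell me? It would combine integration with everything that happened during growth. Expressing cells apparently fall behind their neighbors, whereas cells with silent proviruses keep up. If this inhibitor silences, the untreated wells will lose the most copies, and I might wrongly conclude that integration was untouched or even increased.

So timing comes first. I will sample near day 3. Unintegrated DNA will still be present, which means I need nested Alu-LTR qPCR, normalized to a single-copy gene. Calling copies per cell I(dose, day), my integration curve is I(d,3)/I(0,3). Dividing that day's luciferase, normalized to protein and vehicle, by this ratio estimates relative expression per provirus.

I will keep the cultures and measure again near day 7 to get R(d) = I(d,7)/I(d,3). Similar values across doses would make late harvests acceptable. Values climbing with dose would point to selection, with late residual integration overstated by R(d)/R(0).

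This explanation rests on few donors, and day 3 may not be entirely unaffected. If I need precision, I will add days 2 and 4.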